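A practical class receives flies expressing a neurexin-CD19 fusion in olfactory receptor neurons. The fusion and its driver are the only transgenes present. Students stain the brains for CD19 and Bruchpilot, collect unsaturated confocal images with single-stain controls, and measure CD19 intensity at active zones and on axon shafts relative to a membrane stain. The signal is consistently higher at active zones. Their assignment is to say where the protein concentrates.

**1. When does this kind of staining mislead?**

It misleads when someone uses it to argue that cells labeled through a synthetic Notch receptor must be synaptic partners. An enriched neurexin ligand can still label non-partners, probably because the remainder activates receptors at other contacts. Tracing therefore calls for choosing the fusion by testing known non-partners against driverless controls. Reports from different labs are mixed, so anyone tracing should check their own construct.

**2. Does that difficulty affect this assignment?**

It does not. These flies have no synthetic receptor or reporter, so no neighboring cell can be falsely labeled. The students are asking about the protein's location, which staining measures directly. They need neither a different fusion nor a non-partner test.

**3. How should they finish the analysis?**

They should subtract background, check the single-stain controls for bleed-through, and divide the membrane-normalized CD19 intensity at active zones by that on shafts for each brain. A ratio reliably above one supports the ordinary conclusion that the fusion is enriched at presynaptic sites.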